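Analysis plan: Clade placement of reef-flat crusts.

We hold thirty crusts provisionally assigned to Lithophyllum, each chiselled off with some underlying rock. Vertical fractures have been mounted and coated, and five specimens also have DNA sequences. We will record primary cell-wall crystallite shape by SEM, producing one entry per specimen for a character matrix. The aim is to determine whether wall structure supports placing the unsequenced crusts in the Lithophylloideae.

We will locate the hypothallus before scoring any specimen. The layer against the rock is our first choice, followed by prostrate cells overgrowing a buried conceptacle near its pore canal. Perithallus offers more area, but its often irregular crystallites could falsely place plate-bearing crusts in the granular category.

At boundaries between hypothallial filaments, we will assess the outermost wall layer face-on, omitting radial rods and lumen lining. A rhomboidal score requires thin, tightly packed rhomboids, approximately 0.3–0.4 µm across, in several cells. Perithallial granules will not overturn it. Specimens lacking hypothallus will be examined in epithallial and meristem side walls and coded as undetermined if only irregular grains appear. Every entry will state its tissue, and comparisons will stay within tissues.

Rhomboids accompanied by radial secondary rods will count as support for the subfamily, without proving membership or establishing species.

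Because the evidence for this tissue choice is sparse and results differ between laboratories, we will examine the sequenced specimens first and reconsider the approach if confirmed Lithophyllum lacks clear hypothallial plates.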